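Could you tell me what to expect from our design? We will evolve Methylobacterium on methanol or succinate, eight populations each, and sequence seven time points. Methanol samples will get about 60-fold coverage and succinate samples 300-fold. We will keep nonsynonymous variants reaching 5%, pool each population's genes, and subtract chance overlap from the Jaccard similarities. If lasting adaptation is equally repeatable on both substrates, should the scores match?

Your two arms differ in measurement quality, and the score takes in whatever the measurement produces. Under those conditions, unequal flaws can masquerade as unequal substance. Food scientists see this when heated legume gels crush easily and are judged to have weak protein networks, although trapped air is probably to blame.

The flaws in your gene lists would be isolated calls. At 60-fold coverage, three reads reach 5%, whereas at 300-fold it takes fifteen. Errors and rare variants can therefore cross the line more easily on methanol. Those private to one population add to the union but not the overlap, so I would expect methanol to score lower, by an amount I can't predict. You might mistake that for a substrate effect.

Mutations detected at only one time point can supply the whole difference. Your cutoff admits them, and chance similarity, around 0.003 for short lists in a few thousand genes, is too small to matter. Before pooling into genes, count each mutation's detections within its population. Compare substrates once with everything and once with mutations detected at least twice, without requiring fixation. If methanol has more transient-only genes and the gap approaches zero, they were probably responsible. If it remains, they aren't the sole cause.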